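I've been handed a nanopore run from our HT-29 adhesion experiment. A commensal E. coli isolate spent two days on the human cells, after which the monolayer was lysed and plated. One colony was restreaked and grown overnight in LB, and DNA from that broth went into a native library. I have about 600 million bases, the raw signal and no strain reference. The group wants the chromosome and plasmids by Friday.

I'll assemble these reads directly, after ordinary quality filtering. The thing to settle was what went into the extraction tube, and that was a pure bacterial culture.

I would be more careful if the DNA had come from the monolayer itself. Then most reads would be human, and even those failing to align to the human genome could be full of repeats that form false plasmids and tangle the assembly. In that case I'd also select reads bearing Dam 6-methyladenine, which marks them as bacterial without needing a strain reference. But plating, restreaking and overnight growth have left the human DNA behind. A methylation filter has nothing useful to remove here, and it could cost me small plasmids with few Dam sites.

So my plan is the usual one.

1. I'll check read lengths and qualities, trim adapters and drop the worst reads. I'll keep the length cutoff gentle so that small plasmids survive.
2. I'll estimate depth from total yield. Dividing 600 million bases by a genome of about 5 million gives roughly 120-fold before filtering. I can trust that figure because essentially everything is bacterial.
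3. I'll run Flye, subsampling if necessary while saving the full read set, and then polish with a model matching the basecaller.
4. I'll inspect the graph, looking for one circular chromosome of plausible size and separate circles for any plasmids.
5. I'll map all reads back and check for even coverage and reads spanning each circular junction. I'll also confirm the species and look for replication genes on the smaller circles.
6. I'll look through reads that don't map back, in case the assembler missed a small plasmid. Library preparation can underrepresent those too, so any absence that matters gets a PCR.

My report should say that the genome describes one recovered clone, which may not represent every bacterium in the well.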